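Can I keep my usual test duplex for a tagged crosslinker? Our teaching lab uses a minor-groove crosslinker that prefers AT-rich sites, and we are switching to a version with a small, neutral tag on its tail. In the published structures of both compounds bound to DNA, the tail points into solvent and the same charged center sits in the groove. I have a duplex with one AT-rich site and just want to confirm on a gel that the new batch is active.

Keep your usual duplex and run the ordinary activity check. Incubate it with a few concentrations of the new batch, alongside untreated DNA and a sample treated with the original compound. On a denaturing gel, divide the crosslinked band's intensity by the sum of the crosslinked and uncrosslinked intensities. A fraction that rises with dose shows that the batch is active.

The familiar duplex can mislead when a modification removes a group that recognizes DNA. A charged center may both attract a compound to AT-rich sites and keep it out of GC-containing ones. Replacing it can therefore reverse the preference, so that an analog with all its reactive groups barely touches the original target. Evidence for such reversal is limited, but that kind of change would justify comparing both compounds on GC-substituted duplexes.

Your tag, however, is on a tail that points into solvent, and the charged center still occupies the groove. No recognition contact has been lost, so you have no need of a sequence panel for this batch check.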